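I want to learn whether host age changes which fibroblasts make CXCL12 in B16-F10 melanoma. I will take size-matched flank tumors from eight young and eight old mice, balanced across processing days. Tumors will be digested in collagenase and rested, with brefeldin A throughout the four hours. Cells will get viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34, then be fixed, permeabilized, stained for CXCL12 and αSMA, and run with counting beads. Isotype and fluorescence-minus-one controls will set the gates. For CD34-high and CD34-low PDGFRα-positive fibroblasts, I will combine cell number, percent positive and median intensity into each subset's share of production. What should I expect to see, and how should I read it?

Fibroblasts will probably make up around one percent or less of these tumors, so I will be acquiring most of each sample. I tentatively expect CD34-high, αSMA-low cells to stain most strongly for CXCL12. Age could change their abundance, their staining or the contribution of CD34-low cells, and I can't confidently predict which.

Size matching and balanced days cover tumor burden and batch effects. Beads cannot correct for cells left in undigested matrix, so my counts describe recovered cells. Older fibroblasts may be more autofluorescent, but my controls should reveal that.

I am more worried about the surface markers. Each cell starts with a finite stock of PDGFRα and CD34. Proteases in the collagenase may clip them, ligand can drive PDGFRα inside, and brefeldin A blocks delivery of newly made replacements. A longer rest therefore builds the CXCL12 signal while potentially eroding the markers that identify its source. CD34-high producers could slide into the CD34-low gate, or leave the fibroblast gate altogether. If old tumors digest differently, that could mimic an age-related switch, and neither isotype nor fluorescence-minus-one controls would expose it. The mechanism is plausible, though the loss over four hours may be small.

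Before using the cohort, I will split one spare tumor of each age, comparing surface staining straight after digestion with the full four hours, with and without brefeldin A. That will show whether I can trust the gates, but must the CXCL12 on a correctly gated cell have been made there? It is secreted and binds receptors and heparan sulfate, so a cell can collect it from neighbors. Staining after permeabilization sees both surface and internal protein. Brefeldin will not remove bound ligand, and an isotype cannot flag staining that is specific. Both subsets could therefore look bright even if the CD34-low cells make little, and an age effect could reflect altered capture.

I will divide each sample, staining one aliquot for CXCL12 while intact and cold and the other after permeabilization, with matched antibody and separate backgrounds. Total minus surface will estimate internal signal, only roughly because fixation alters staining. Since internal protein may have been endocytosed, I will also measure Cxcl12 transcript in sorted subsets at both ages. With each mouse as a replicate, I will claim a change in producers only where internal signal and transcript agree. Mostly surface signal with little transcript will suggest capture.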